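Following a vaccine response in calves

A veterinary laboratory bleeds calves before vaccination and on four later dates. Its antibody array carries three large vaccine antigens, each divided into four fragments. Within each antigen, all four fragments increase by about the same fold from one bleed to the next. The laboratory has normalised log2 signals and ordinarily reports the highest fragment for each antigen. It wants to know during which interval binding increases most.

Reporting the highest fragment is a common way to score a protein, and its weakness is that it ignores everything beneath that fragment. This matters when an immunodominant region is already at a biological plateau or the assay's ceiling while responses to other regions are still growing. The score then stays level, with the same fragment on top throughout. Averaging all the log signals would be the remedy in that case.

In these calves, however, every fragment of an antigen increases by about the same fold, including the highest. Equal fold changes are equal steps on a log scale. If each fragment gains d, both the maximum and the mean gain d. There is no stationary fragment to conceal anything, and the laboratory should keep its existing score.

First, take the largest of the four normalised log2 signals for each calf, antigen and bleed. Use the same four candidate fragments on every date, so that the scores are comparable.

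Second, subtract each calf's score at one bleed from its score at the next. Five bleeds give four differences per antigen. Working within animals removes constant differences in their overall signal levels.

Third, average the differences across calves for each interval and calculate a confidence interval, treating the calf as the unit of replication. An average difference of D corresponds to a geometric mean fold change in signal of 2^D. If the intervals differ in length and the speed of the response matters, also divide each difference by the days elapsed.

Finally, plot the scores against time and identify the interval with the largest gain. Compare it with the other intervals within calves before calling it a clear winner. State in the report that antigens were scored by their highest fragment and that their fragments rose in parallel.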